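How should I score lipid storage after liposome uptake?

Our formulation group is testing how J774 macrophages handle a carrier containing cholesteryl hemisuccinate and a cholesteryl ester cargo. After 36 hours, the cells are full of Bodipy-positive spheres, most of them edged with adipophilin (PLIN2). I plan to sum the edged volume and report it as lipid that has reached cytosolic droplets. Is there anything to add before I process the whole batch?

Best answer: That sum could credit your carrier with delivering lipid to the cytosol when much of it never left the endolysosomes. In macrophages fed hemisuccinate-enriched LDL, PLIN2 can outline apparently trapped lipid even more completely than it outlines true droplets. Your carrier contains the same amphiphile.

Stain for LAMP-2, PLIN2 and Bodipy together, and examine the edged spheres themselves. In single confocal slices, plot intensity along a line through each one. A Bodipy core between two LAMP-2 peaks indicates an endolysosome, regardless of PLIN2. Set the ring cutoff so that droplets in cells fed acetylated LDL score negative.

Accept only PLIN2-positive spheres without a LAMP-2 ring as droplets, and divide their summed volume by total Bodipy volume in each cell. Give double-positive and unresolved spheres their own categories.

This behavior is not established for liposomes or J774 cells, and findings differ between labs, so check it in your system. A 96-hour chase without carrier is useful, because droplets should be substantially depleted while trapped lipid persists.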